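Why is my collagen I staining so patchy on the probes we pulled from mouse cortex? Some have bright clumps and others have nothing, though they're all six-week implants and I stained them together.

Most likely the stain is fine and the probes brought out different amounts of tissue. Cortex has very little collagen I outside the meninges and larger vessels, and its scar is mainly glial, so clumps and blanks are expected.

1. Tissue tears differently on each pull. Clumps containing nuclei near the entry point are probably meningeal tissue, which stayed in the mouse on the blank probes. Perfuse before removal, cut around the dura and withdraw slowly along the insertion axis.
2. Tissue comes off during staining. Photograph probes before and after, keep them wet, and exchange solutions gently in individual wells.
3. Some clumps are artefact. Suspect antibody aggregates or autofluorescent debris if they lack fibres or glow in several channels. Spin antibodies at about 12,000 g for ten minutes, and include a secondary-only explant. If your primary is from mouse, switch to rabbit, since anti-mouse secondaries bind endogenous IgG.

The quickest check is to add DAPI to the probes you have and compare with brightfield. If the blanks are bare, there was nothing to stain. If they carry cells, those may well be glia, and a piece of dura will confirm that the antibody works.

To compare fibrosis between animals, section the brains and stain the tracks for collagen I and GFAP, because a clean probe can leave plenty of scar behind.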